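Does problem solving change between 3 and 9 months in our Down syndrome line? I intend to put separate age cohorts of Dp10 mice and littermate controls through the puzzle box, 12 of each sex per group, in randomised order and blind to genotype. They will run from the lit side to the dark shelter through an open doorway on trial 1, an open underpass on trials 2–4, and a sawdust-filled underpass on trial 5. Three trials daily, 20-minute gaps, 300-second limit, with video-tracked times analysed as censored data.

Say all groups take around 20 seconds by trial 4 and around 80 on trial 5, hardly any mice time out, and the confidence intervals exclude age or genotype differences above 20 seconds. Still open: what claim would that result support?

The puzzle box uses a mouse's preference for darkness to motivate it past progressively harder obstacles. Trials 2–4 establish the underpass route and show how quickly each group travels it when it is clear. Trial 5 requires the mouse to work out that the hidden route is still usable and dig through, so its time combines problem solving with motivation and physical effort.

Poor digging could therefore make a group look cognitively impaired, but here no group is slower and there is no deficit for it to explain. To conceal a real change, digging ability would have to shift in the opposite direction to problem solving by a closely matching amount. Nothing suggests that, and the similar trial 4 times indicate comparable mobility and willingness to seek shelter.

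The task also had room to show a difference. The rise from about 20 to 80 seconds shows that the sawdust was a real obstacle, while the rarity of timeouts means that the 300-second limit was not compressing the scores. Separate cohorts keep practice out of the age comparison.

The result would support the claim that performance on this digging problem is preserved between 3 and 9 months in Dp10 mice and is comparable to that of littermates, with any age or genotype difference no greater than about 20 seconds. I would report that bound, roughly a quarter of the typical trial 5 time, alongside the conclusion.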